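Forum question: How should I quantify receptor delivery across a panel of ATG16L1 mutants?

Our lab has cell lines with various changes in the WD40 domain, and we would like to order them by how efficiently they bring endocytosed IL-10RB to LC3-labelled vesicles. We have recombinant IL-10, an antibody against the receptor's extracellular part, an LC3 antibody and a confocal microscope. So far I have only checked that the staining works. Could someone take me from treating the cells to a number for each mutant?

Best answer: What will decide your result is adding bafilomycin A1 before the cytokine. The number of vesicles you catch together is roughly their arrival rate times their dwell time. For IL-10RB the dwell time seems to be short, so IL-10 by itself leaves good and bad mutants looking equally blank. The drug brings the overlap into view, probably by holding up traffic and breakdown.

Don't be put off because it inhibits LC3-associated phagocytosis and ionophore-induced lipidation. Those need WD40 too, and you should avoid it as a trap there, but IL-10RB shows its WD40 dependence with the drug on board.

1. Run full-length and WD40-deleted lines beside your mutants. Consider matched, stable LC3B expression, as endogenous LC3 is less certain to work.
2. Incubate everything in complete medium with 75–100 nM bafilomycin for one to two hours.
3. Move the cells onto ice and bind your receptor antibody, still in bafilomycin.
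4. Switch to warm medium with the drug plus about 50 ng/ml IL-10. Vesicles emerge in 5–15 minutes, so try stopping at 30.
5. Fix for five minutes in 100% methanol at −20°C and stain for LC3.
6. Cell by cell, work out what proportion of receptor vesicles are LC3-positive. Give the vesicle count as well, because losing WD40 lowers it even under the drug.
7. Look at a sample given no IL-10, and rescore with one channel offset. Autophagosomes pile up in bafilomycin and create accidental matches.
8. Convert each proportion to (mutant − deletion)/(full-length − deletion), where one means normal and zero means deletion-like.

There isn't much evidence behind the exact settings, so tune them on the two controls first and take the briefest treatment giving a clear gap. Without that gap, don't order the mutants. Treat small differences cautiously, and remember that colocalisation cannot tell you which membrane was lipidated.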